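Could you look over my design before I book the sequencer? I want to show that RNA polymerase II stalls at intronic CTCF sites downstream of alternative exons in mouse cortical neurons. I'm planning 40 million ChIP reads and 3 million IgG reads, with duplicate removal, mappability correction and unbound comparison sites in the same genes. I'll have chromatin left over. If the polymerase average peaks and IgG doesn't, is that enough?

Comparing ChIP with unbound sites and a thin IgG track is common, but it can make uneven starting material look like stalling. These CTCF sites are over-represented in mouse input chromatin, so averaged polymerase reads climb two- to threefold. Your two corrections leave that bump intact, and so few IgG reads can look flat regardless.

The most valuable change is to turn your leftover chromatin into an input library, using the same protocol and about 40 million reads. Match your comparison sites for distance from a splice site. Draw separate ChIP and input profiles for both groups, then compare non-duplicate ChIP reads per non-duplicate input read.

If the profiles rise together, report no detectable enrichment beyond input. If the ratio rises only because input falls, distrust it. If ChIP outpaces input, the pull-down itself could still be responsible, so look for a coincident sense-strand GRO-seq peak in your neurons. Add the input library to the booking, and make the stalling claim depend on that independent confirmation.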